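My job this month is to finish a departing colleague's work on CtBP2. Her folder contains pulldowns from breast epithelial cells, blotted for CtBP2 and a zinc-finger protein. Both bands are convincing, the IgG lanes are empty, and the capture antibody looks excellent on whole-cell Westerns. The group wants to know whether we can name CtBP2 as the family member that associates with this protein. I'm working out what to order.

Nothing in the folder tells me whether CtBP1 was on those beads. The antibody could ignore denatured CtBP1 yet capture it folded, bringing its partners along without affecting the IgG lane.

I'll compare the target region in the two proteins and order a selective CtBP1 detection antibody. Then I'll run input, IgG and IP on duplicate membranes for both paralogs and the zinc-finger protein. A blank CtBP1 input won't reassure me, since precipitation concentrates things.

Finding CtBP1 wouldn't settle matters, though, because the two form mixed oligomers. What I need most is a CtBP2-knockout line, processed identically. With siRNA, leftover bait could explain any signal.

If CtBP1 and the partner stay in the knockout input but drop out of the IP, recovery depends on CtBP2. If both remain above IgG, the antibody cross-reacts and I can't name the paralog. I should also compare CtBP1 between inputs, in case the knockout raises it and inflates the effect. My fallback is to pull down each tagged paralog separately at matched expression.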